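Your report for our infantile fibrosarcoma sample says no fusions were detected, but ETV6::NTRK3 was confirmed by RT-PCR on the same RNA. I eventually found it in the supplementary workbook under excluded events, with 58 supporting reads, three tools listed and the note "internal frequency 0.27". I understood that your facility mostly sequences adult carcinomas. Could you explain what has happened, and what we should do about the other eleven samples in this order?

This looks like a false negative caused by our recurrence filter. With 58 reads, three tools and your RT-PCR result, the sample should be regarded as ETV6::NTRK3 positive, and the report needs correcting. I'm sorry you had to find it yourself.

The note most likely means that the fusion was called in 27% of the samples in an internal comparison set. Such filters remove recurrent artifacts, but they can also discard real drivers unless those are exempted.

That figure is far too high for a general adult carcinoma collection, so I suspect we counted calls from any tool, letting one noisy tool's false positives make a real fusion look like a common artifact. Alternatively, the comparison set may be small or include your own order, related tumors or repeated positive controls. Less likely, cross-contamination has put the fusion into unrelated samples. Listing the samples and tools behind the 0.27 should settle it: weak calls from one tool across unrelated tumors point to noise, strong calls in plausible tumors point to true positives, and a few reads with the same junction in samples processed beside a strong positive suggest carryover.

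Please treat the other eleven reports as provisional, especially the negatives. You can search their excluded events now for NTRK3, and also for NTRK1, NTRK2, BRAF, RAF1, RET, MET and ALK if they are similar tumors. Check anything else excluded for internal frequency too, starting with calls supported by several tools, since other drivers could have been lost.

On our side, the fix is to reanalyze all twelve with known drivers exempted and your order removed from the comparison set, review the rescued calls (listing single-tool ones separately), and issue amended reports. If one tool inflated the figure, we should also count past cases only where several tools agreed. That should protect unlisted drivers, which we can check by seeing whether confirmed fusions like yours survive with the exemption off. All this uses the existing data, so it needs no new RNA or sequencing. Confirm any weak rescued calls by RT-PCR on a fresh extraction or by FISH, and consider a targeted RNA panel for cases that stay negative despite convincing histology.

If these results inform patient care, please tell the pathologist and treating team now, because this fusion supports the diagnosis and makes TRK inhibitor treatment an option.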